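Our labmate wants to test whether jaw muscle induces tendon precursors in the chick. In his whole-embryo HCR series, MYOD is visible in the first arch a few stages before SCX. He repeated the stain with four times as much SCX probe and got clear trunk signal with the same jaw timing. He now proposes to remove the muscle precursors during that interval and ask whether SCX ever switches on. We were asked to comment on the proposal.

The interval chosen for surgery may not exist. A fixed whole mount can hide low SCX expression in dense arch mesenchyme while displaying MYOD clearly. If SCX is already on when he operates, its later loss would reflect failed maintenance, although he would call it failed induction. His repeat offers no protection, since concentrated probe can brighten the trunk and still leave an expressing jaw dark.

We recommend making the surgery conditional on HCR of fresh-frozen sections, starting from these conditions.

1. Harvest promptly into cold, RNase-free PBS and assign morphological stages, including the proposed surgical stage and younger ones.
2. Freeze each head, still unfixed, in OCT on dry ice. Hold the blocks at −80°C.
3. Section right through the arch at 12–20 µm, keeping the series on charged slides.
4. Apply cold 4% paraformaldehyde for around 15 minutes.
5. Dehydrate in 50%, 70% and two rounds of 100% ethanol, allowing five minutes per bath. Rinse with PBS and skip protease initially.
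6. Prehybridize for 10–30 minutes at 37°C, then carry out HCR with both probe sets at 4–16 nM. Optimize contrast on the earliest positive jaw.
7. Assign SCX a channel with low tissue background and hold the confocal settings steady.

Expression should count only when it exceeds no-probe controls across adjoining sections and multiple embryos. Because early SCX is not confined to tendon cells, position and further markers must support that identity.

He should extend the series backward to a negative jaw and state each first detection with its preparation. A positive youngest stage means onset occurred then or earlier. If both genes emerge at one stage, their order is unresolved and he has no demonstrated window for surgery.

This concern rests on limited mouse evidence, and poor probe access is only a possible explanation. Sections at the planned surgical stage will show whether it applies to his chicks.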